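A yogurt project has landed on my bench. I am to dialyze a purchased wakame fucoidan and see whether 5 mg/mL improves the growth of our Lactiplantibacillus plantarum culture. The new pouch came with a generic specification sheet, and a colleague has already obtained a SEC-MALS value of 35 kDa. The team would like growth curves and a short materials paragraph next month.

What could I honestly put in that paragraph? Only the supplier's paperwork says this is fucoidan, since a powder without any can still yield a plausible SEC-MALS value. If it were mostly mannitol, dialysis would discard most of it, and any remaining mannitol might feed our culture. That false benefit is only a prediction, though a mannitol control would show whether our strain can use it.

The tubing stays in the drawer until I have confirmed fucose and sulfate in this pouch. I will start with the infrared sulfate band at 1210–1260 cm⁻¹. Then I will give 10 mg two hours in 2 M trifluoroacetic acid at 120 °C, dry it, redissolve it and filter it. Anion-exchange chromatography with pulsed amperometric detection will quantify fucose, glucose, mannitol and uronic acids against standards, with an unhydrolyzed sample showing free sugars. Combustion analysis will provide a separate check on sulfur.

Substantial fucose per gram, backed by sulfur and the sulfate band, lets me continue. Without fucose or sulfate, I will reorder, because no purification could help.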